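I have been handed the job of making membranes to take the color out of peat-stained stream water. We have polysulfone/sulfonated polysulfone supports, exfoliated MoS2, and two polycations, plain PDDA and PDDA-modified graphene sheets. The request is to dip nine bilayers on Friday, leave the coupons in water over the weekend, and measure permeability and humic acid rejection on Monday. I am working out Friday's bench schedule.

My instinct is to keep everything wet to protect the pores. But a coating that has never dried can shed in storage, leaving me testing patches of bare support on Monday.

I will therefore book the oven for 10 minutes at 60 °C, after the final rinse and before immersion. I need a timer, because complete dehydration would ruin the support's permeability. I will choose the graphene polycation, which roughly halves the drying penalty. This remedy has only been judged by eye, so I will soak an unheated coupon alongside and compare their coverage.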